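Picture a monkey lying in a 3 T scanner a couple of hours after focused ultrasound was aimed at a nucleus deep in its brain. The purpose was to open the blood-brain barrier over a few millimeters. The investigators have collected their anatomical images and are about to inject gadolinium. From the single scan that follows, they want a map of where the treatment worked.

Which sequence would you choose? Many of you will say MPRAGE, but a little extra brightness is easily lost among its strong gray and white matter differences. You might then propose FLASH to flatten those differences. That gets you only partway, because the blood is also full of contrast agent, and a vessel cut crosswise looks much like a small leak.

You also need the blood to go dark. So choose T1-weighted 3D variable-flip-angle turbo spin echo, which Siemens calls T1-SPACE. Spins that move during its long echo train lose signal, whereas stationary tissue holding gadolinium stays bright. Write down TR 700 milliseconds, TE about 6.4 milliseconds and half-millimeter voxels.

Give 0.1 millimoles per kilogram, scan at a consistent delay, align the result with the anatomy, and draw around the enhancement. Remember that sluggish veins and normal choroid plexus can still shine.

Support for this choice is largely visual, and not every laboratory finds the same benefit. Test it on your own scanner by running gradient echo alongside it, swapping which goes first.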